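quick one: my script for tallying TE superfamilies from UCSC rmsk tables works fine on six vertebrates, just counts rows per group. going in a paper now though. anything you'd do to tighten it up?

The main thing is that rows are fragments, so counting them overstates copy number, especially for old or long elements. I'd report bases covered, with overlaps merged, as a fraction of the non-gap assembly. For copy numbers, count distinct chromosome and ID pairs in the original RepeatMasker .out files, since the table's id column is unreliable for this. LTRs and internal regions may still need joining.

Drop simple repeats, low complexity, satellites and RNA genes, and decide how to treat labels ending in a question mark. State each assembly and library version too, because better-curated species can look more repeat-rich.

Hits inherit their library's labels, and vertebrate Mutator (MULE-MuDR) labels are doubtful. If you have any, check that their translated consensuses align with the Mutator transposase catalytic domain, or mark those counts as unverified.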